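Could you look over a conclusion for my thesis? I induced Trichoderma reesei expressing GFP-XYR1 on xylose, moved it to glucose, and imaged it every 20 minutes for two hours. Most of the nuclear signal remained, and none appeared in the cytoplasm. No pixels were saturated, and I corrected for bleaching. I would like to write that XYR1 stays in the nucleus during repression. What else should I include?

Images like yours arise when a fusion stays intact, but also when the factor is degraded and its protease-resistant GFP keeps shining. Free GFP appears to cross the nuclear envelope poorly in T. reesei, so the cytoplasm can be dark either way. Careful imaging cannot distinguish these cases.

Redo the glucose shift and freeze mycelium as you take each image, including one before the shift. Prepare cold extracts with protease inhibitors and probe about 20 µg per lane with anti-GFP, covering full-length GFP-XYR1 through free GFP at 27 kDa. Add an untagged strain, a small amount of GFP-only extract, and a stable fusion to check for damage during extraction.

Measure unsaturated bands and divide full-length signal by total GFP-specific signal. If this stays high, your intensities are a fair guide. Otherwise, use the loading-normalized full-length band. Degradation inside nuclei is only inferred so far, so blot nuclear fractions to support your particular sentence.

Meanwhile, write: "Nuclear GFP fluorescence persisted on glucose. The amount of intact XYR1 was not determined and may have decreased."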